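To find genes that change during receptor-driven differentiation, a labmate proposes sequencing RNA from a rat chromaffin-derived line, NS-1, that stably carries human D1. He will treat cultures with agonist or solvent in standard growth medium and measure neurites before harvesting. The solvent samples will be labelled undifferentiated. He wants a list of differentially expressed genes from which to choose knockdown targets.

The samples labelled undifferentiated will already be growing neurites, because these cells activate D1 with their own dopamine. Genes responding in both groups could drop off his list.

He should correct the cultures before paying for sequencing. Both groups need 10 µM reserpine, which depletes dopamine and inhibits spontaneous outgrowth while sparing the response to added agonist. A group given reserpine plus 10 µM SKF81297 provides the positive control, as this restores neurites within 48 hours. Untreated parental and untreated D1 cultures will show how much background there is and how much reserpine takes away.

Growing and plating in 10 µM haloperidol is an option, with careful washing the next day because carryover might reduce the agonist's effect. Washed cells still sprout unprompted and still require reserpine.

At 48 hours he should confirm that agonist cultures have more outgrowth than those in reserpine alone, then harvest independent replicates. He should choose his knockdown targets from the contrast between reserpine plus agonist and reserpine plus solvent.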